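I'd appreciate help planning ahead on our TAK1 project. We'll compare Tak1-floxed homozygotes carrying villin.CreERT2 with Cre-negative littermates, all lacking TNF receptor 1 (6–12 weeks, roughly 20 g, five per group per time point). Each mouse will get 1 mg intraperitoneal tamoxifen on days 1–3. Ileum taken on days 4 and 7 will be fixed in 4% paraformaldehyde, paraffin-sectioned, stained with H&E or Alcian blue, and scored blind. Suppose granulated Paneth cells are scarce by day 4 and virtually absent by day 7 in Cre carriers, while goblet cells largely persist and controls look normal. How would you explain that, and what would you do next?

The obvious reading is that epithelial TAK1 is needed to maintain Paneth cells, even without TNF receptor 1 signalling, while goblet cells depend on it less. Paneth cells live for weeks, so disappearance within four days points to damage to existing cells. Failed replacement would be too slow.

Could the induction itself be responsible? Your normal controls received tamoxifen, which excludes the drug alone. They do not cover CreERT2 toxicity, but that mainly affects dividing crypt cells and is a poor explanation for nearly complete loss of a long-lived, non-dividing population. The more relevant limit is that H&E identifies Paneth cells by their granules, so degranulated survivors could look absent. That would change the mechanism, although the maintenance defect would remain.

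I would next sample days 2–4, staining for lysozyme or MMP7 together with cleaved caspase-3 and TUNEL, and use electron microscopy to distinguish dying cells from emptied ones. Confirm deletion in isolated crypts. If the cells are dying, test antibiotics for a microbial trigger, an antioxidant for reactive oxygen involvement, and RIPK3 deficiency for necroptosis.

The main reading holds: maintaining granulated Paneth cells requires epithelial TAK1, and their loss does not require TNF receptor 1. Cell death is the leading explanation.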